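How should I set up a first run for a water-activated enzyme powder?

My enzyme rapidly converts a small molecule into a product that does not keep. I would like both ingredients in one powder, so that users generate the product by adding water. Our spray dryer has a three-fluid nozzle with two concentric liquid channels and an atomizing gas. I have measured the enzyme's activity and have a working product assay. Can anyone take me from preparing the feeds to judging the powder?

The key choice is to send substrate through the inner channel and enzyme through the outer. People naturally want to shelter the protein in the middle, but reaction during the second or so of drying can cost more than protein damage. With alliinase and alliin, expect enzyme inside to forfeit over a fifth of the yield.

The likely reason involves the Péclet number, Pe = κ/(8D), where κ is the shrinkage rate of the squared droplet diameter and D is the diffusion coefficient. Bulky enzyme has high Pe and collects at the surface, which solidifies first. Small substrate has low Pe and spreads into the core. Any enzyme there remains wet and able to consume it.

These starting conditions suit alliinase:

1. Put 3% maltodextrin in each feed. Mannitol can cost about half the enzyme activity.
2. Load substrate at 1–4% of carrier mass, with an enzyme-to-substrate mass ratio near 1:10, adjusted for activity.
3. Run each feed at 2.5 mL/min, although flow ratio matters little with enzyme outside. Set the inlet to 120 °C and keep the outlet no hotter than 50 °C.
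4. Dissolve the powder, allow an hour, and assay the product. Calculate the maximum from your stoichiometry. For allicin, it is 0.46 mg per mg of alliin.
5. Dry each ingredient separately, blend at matching loadings, and assay likewise. A good co-dried powder equals this reference.
6. If yield is poor, add fresh enzyme to the solution. A rebound means active enzyme was limiting. Otherwise, substrate was already lost, so inspect the feed connections and moisture exposure.
7. Store it sealed and dry. Humid air can destroy most of the yield within a week, and 10% leucine protects only briefly.

The channel advice rests on one pair, carrier, and dryer at equal flows, and the mechanism is inferred. Test both arrangements, especially with similarly sized reactants, slow reactions, or surface-sensitive enzymes.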